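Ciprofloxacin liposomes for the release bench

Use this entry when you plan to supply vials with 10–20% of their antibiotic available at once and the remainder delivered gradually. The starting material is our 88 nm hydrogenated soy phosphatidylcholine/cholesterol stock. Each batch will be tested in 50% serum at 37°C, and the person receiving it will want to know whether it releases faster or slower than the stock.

Above all, measure free drug after thawing and report it apart from the rate. Freeze-thaw roughly halves early release, but surfactant adds a burst that can make a slow batch look fast.

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, pH 6.0. This gives about 4:1 sucrose to lipid by weight, whereas 2:1 clouds after thawing.
2. Mix in 0.05% polysorbate 20 for a burst of about 10%, or 0.1% for about 20%, and equilibrate thirty minutes. Never substitute polysorbate 80, since in bench experience it and several other surfactants leave lipid clumps despite sucrose.
3. Freeze 1 mL aliquots in liquid nitrogen. Keep unfrozen and surfactant-free frozen controls to distinguish the effects of freezing and surfactant.
4. Thaw at room temperature, vortex, and use promptly, because external drug crystals can form within a day.
5. Measure percent free drug in serum at zero (R0) and thirty minutes (R30).
6. Calculate 100 × (R30 − R0)/(100 − R0), which counts only drug that began encapsulated. Compare this rate with the stock's, and record R0 as the burst.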